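A psychologist would naturally assume that someone who picks the poorer of two options is exploring. But just after the rewards are swapped, the poorer option is the old favourite. People with stronger habits keep picking it, and earn higher exploration scores without being any more curious.

A memory researcher might likewise assume that calling a slightly altered photograph "new" shows that the alteration was noticed. Yet a viewer who never retrieves the original says so too, and the scenes that are hardest to recall can come out on top.

Each tally admits events from two sources, so a group with more of the unwanted source wins falsely.

**Exercise**

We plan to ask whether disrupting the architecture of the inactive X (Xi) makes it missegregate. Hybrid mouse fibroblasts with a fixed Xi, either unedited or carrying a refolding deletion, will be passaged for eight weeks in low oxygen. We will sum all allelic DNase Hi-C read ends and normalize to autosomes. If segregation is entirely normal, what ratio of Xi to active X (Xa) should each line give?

**Solution**

It is tempting to answer 1 for both. However, the treatment changes shape, and the tally counts contacts, so it too may have a second source. Extra chromosomes correspond to real exploration or real noticing, while extra contact recovery, probably due to folding, corresponds to habit or forgetting.

The direction has to be known from experience: intrachromosomal pairs inflate the Xi. Expect somewhat above 1 in the parent, and possibly about 1.2 in the mutant, mimicking an extra Xi in a fifth of its cells. The hypothesis would seem confirmed.

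Dividing by the parent can't cancel unequal biases. Unlike the memory test, though, this experiment already records the distinction needed. Keep only interchromosomal pairs, discard Xi–Xa pairs, and divide Xi/Xa by the equivalent ratio on balanced autosomes. Both lines should then read near 1. Sensitivity to rare gains is untested, so count those by X-paint FISH.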